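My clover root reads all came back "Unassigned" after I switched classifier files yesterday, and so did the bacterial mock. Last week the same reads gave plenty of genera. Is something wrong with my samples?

Your samples are almost certainly fine. The same reads classified last week and the mock failed too, which points to the new classifier. Rerun the mock with the old file and yesterday's command. If genera return, check these in order:

1. The new file may cover the wrong marker or region, such as ITS or a different stretch of 16S. Check its source, or its provenance in QIIME 2, and swap in one matching your primers or a full-length 16S classifier.
2. The reference may have been built badly, with few sequences surviving primer extraction or taxonomy IDs that don't match the sequences. Inspect the counts and a few labels, then rebuild from a single release or download a pretrained copy.
3. The reference may run in the opposite orientation to your reads. Try the reverse-complement read orientation setting in QIIME 2, or tryRC=TRUE in DADA2.

If the old file now fails too, compare your command, input path and software version with last week's. Running BLAST on a few mock sequences will confirm that you're feeding it 16S.

You can keep using the old classifier meanwhile, with no new lab work. Before adopting a replacement, check that it recovers the mock's genera and labels chloroplasts and mitochondria, so you can still remove clover reads.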